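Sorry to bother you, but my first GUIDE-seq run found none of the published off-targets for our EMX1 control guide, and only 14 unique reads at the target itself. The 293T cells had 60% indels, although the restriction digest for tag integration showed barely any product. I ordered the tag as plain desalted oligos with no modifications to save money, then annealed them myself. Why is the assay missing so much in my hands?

The unmodified tag is almost certainly the problem. Without phosphorothioate protection it degrades in cells, which fits your good cutting but poor integration. With only 14 target reads, you wouldn't expect to detect off-targets.

1. Reorder the published design, with 5′ phosphates and two phosphorothioate linkages at both ends of each strand.
2. Anneal by heating to 95°C and cooling slowly, then confirm the duplex on a gel.
3. Try 5, 25 and 100 pmol per 20 µL nucleofection, watching viability.
4. Repeat the digest at 72 hours, aiming for at least 5% integration before making libraries.

If integration stays low, optimize tag delivery. If it recovers but reads don't, check DNA input (about 400 ng) and adapter ligation. Don't pay to resequence the current library, since the tagged molecules aren't there.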